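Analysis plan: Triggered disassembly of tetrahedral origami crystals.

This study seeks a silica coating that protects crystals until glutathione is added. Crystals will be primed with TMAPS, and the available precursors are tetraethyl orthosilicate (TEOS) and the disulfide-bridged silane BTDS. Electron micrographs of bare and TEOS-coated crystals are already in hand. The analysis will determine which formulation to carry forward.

Degradability will not be inferred from feed ratios, because even minority TEOS can make coatings resist glutathione, probably by condensing first. The lead candidate will therefore omit TEOS, with BTDS dose and time increased until unreduced crystals are protected.

Samples will receive three hours with or without fresh 10 mM glutathione, washing, and at least three hours in magnesium-free Tris-acetate-EDTA, alongside bare and TEOS controls. A coating passes if micrographs show disassembly only in reduced samples. Because outside evidence is limited and mixed, every formulation will be tested directly.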